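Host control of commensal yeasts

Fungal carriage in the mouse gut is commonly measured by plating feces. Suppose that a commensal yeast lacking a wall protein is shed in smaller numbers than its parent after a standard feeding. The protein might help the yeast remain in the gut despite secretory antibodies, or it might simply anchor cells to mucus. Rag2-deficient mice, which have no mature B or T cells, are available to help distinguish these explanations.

The feeding dose must be established afresh in the new host. An amount that reveals a weakness in normal mice may allow both yeasts to reach similar numbers in permissive ones, so an anchoring defect could pass for sensitivity to antibodies. This caution rests on limited bacterial evidence, and only a pilot will show whether it applies to a given yeast.

Feed each strain to Rag2-deficient mice at the standard amount and at one or more tenfold dilutions. Seek a level at which the mutant falls behind while the parent is carried consistently and counted easily. Verify that result in about ten new mice per group, with a gene-restored strain, and publish the whole dose series.

Poor carriage in these animals demonstrates a function independent of adaptive immunity, although it neither proves anchoring nor excludes an additional interaction with antibodies. Similar counts after a single feeding dose settle nothing. The immune explanation becomes credible when equivalence holds near the smallest dose that establishes the parent, and the deficit in normal mice develops alongside the adaptive response.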